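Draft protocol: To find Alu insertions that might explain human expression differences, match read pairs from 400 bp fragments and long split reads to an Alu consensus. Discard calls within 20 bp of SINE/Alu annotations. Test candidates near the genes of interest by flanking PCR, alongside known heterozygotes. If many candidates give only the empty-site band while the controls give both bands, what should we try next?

Comments: Preferential amplification of the shorter allele is the obvious suspect, but two bands in the controls would argue against a general PCR problem.

Look instead at how the exclusions were chosen, by one category and one distance. Detectors respond to similar things regardless of category, and indirect evidence can put a signal far from its source.

Here, 7SL RNA copies match their descendant Alu but escape the mask as srpRNA. Pairs of unusual length also turn reference Alus into apparent insertions hundreds of bases away. You could be optimising PCR for sites with nothing in them, so refilter first.

1. Remove all candidates within 200 bp of 7SLRNA annotations.
2. Remove pair-only calls within one measured fragment length of reference Alus, starting with an upper percentile.
3. Exempt long, uniquely anchored split reads from that wide Alu mask.
4. Repeat PCR on fresh candidates from each evidence type.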